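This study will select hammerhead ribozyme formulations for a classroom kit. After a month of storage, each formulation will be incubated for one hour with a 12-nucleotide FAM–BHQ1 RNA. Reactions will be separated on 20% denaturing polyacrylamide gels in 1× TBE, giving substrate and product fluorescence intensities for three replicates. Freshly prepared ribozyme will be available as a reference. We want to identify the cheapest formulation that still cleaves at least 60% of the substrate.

**Basis of the decision.** Every pass or fail will rest on a product-to-intact brightness ratio measured under our gel conditions. An intact FAM–BHQ1 RNA of this length can be slightly more than half as bright as its product in such gels. Without correction, a formulation that cleaves only half the substrate would read about 60% and could pass. With an assumed sevenfold correction, the same formulation would read about 20%, and acceptable ones could fail. Because this behaviour is established for only one probe, we will not borrow a numerical factor.

**Band assignment.** Intact and product bands will be identified by mobility, using fresh active ribozyme, inactive ribozyme and a no-enzyme control.

**Calibration.** Fresh ribozyme will be sampled in reaction buffer from time zero to its plateau. Equal amounts of probe will be loaded for all calibration and storage samples. Gels will be scanned unstained within the linear range, and background will be subtracted. The factor f will be the final product intensity divided by the initial intact intensity. If cleavage is incomplete, the divisor will be the initial minus the final intact intensity.

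**Calculation.** Each replicate's fraction cleaved will be P/(P + f × S), where P and S are its product and intact intensities. We adopt this as a practical correction without claiming that it is superior to others. It does not depend on knowing why the intact band stays bright, which is unsettled.

**Quality control.** We will confirm that P + f × S is approximately constant across equally loaded lanes. A marked departure will prompt a review of loading, background and saturation, followed by a repeat gel if needed. Any change of probe or gel recipe will require a new factor.

**Selection.** We will average the corrected fractions for each formulation and choose the cheapest one whose mean is at least 0.60.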